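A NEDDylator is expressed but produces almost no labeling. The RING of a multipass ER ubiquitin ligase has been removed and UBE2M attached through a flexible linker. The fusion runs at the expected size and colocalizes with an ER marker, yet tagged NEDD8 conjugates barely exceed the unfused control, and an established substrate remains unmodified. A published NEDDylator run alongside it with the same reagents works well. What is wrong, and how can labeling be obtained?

Most likely the fusion keeps too much of the ligase. With its membrane region intact, a RING-deleted E3 can express and localize normally yet barely transfer NEDD8, perhaps because UBE2M cannot reach substrates or its E1.

Build two short, RING-free cytosolic fusions: the smallest domain that could bind substrates or their ubiquitin chains, and that domain extended through its neighboring binding region. For AMFR/gp78, these are CUE and CUE through G2BR, which can label even a membrane-anchored substrate. Other ligases may differ, so compare both with your current fusion and advance those that increase total conjugates and modify your established substrate. Soluble fragments may miss substrates recognized within the bilayer or label bystanders, so include unfused UBE2M and validate hits with the intact ligase.

If none works, check charging. Lyse with 20 mM NEM and blot the fusion with and without DTT, warming to 37 °C because boiling aggregates multipass proteins. Look for a DTT-sensitive shift of roughly 10 kDa plus the tag, using the published NEDDylator and a C111S fusion as controls.

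If the membrane fusion is uncharged, treat intact microsomes with proteinase K. Protection of UBE2M until detergent is added means it is luminal and must move, for example to the RING's position. If it is exposed, E1 docking may be obstructed, so lengthen the linker and retain UBE2M's full N-terminal extension.

If it is charged, compare Gly/Ser linkers of about 10, 20 and 40 residues, and confirm substrate binding by co-IP in digitonin. A luminal substrate may never reach the cytosol without RING activity, so supply wild-type ligase or test a substrate with cytosolic lysines.

Should labeling still fail, use a cytosolic TurboID fusion and compare its hits with proteins stabilized by ligase knockout.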